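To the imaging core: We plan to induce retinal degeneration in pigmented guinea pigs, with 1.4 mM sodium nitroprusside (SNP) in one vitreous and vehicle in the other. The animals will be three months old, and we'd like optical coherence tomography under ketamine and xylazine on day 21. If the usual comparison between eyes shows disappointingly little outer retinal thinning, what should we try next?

Reply: Your measure of success is a gap between two sites in one subject. A narrow gap can come from a weak treatment, or from one that acts at both sites, and those call for different responses.

If your vehicle eyes also thin, SNP will look ineffective, and the natural next step of raising the dose could worsen damage you had overlooked.

Limited evidence shows that such concentrations can injure the opposite eye in ground squirrels. The reason is unknown, and for guinea pigs it remains a possibility to test.

Before changing the dose, we would inspect the vehicle eyes for patches of disrupted outer bands. Without baselines or unexposed animals, you could report only the difference between eyes, noting that it may underestimate the effect.

Since you haven't begun, book baseline volume scans of both eyes now, and randomize some age-matched animals to vehicle alone on both sides. We'll calculate 1 − follow-up thickness/baseline thickness for each eye, then compare SNP eyes and fellow eyes separately with those animals. A weak dose should leave both close to the controls, whereas bilateral injury should show as excess loss in both.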